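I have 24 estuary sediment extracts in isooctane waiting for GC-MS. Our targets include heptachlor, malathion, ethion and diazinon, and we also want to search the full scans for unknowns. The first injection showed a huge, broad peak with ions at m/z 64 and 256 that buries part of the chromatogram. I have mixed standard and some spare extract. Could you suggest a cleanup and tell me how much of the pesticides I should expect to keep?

That peak is elemental sulfur. Treat the extracts with coarse copper granules, and expect to keep roughly 85–90% of each pesticide in a solvent spike.

EPA Method 3660B warns that copper can degrade these very compounds, which makes tetrabutylammonium (TBA) sulfite look like the obvious choice. However, the warning concerns fine powder. Well-rinsed granules are far gentler, probably because they expose less surface. TBA sulfite takes more work and is no gentler overall.

Rinsing and cold may also contribute, so keep every step.

1. Obtain high-purity granules of 10–40 mesh, about 0.4–2 mm. Do not substitute powder.
2. Activate them with concentrated hydrochloric acid in a fume hood. Rinse three times with ultrapure water, three times with methanol and three times with dichloromethane.
3. Add about half a teaspoon at a time until fresh copper stays bright.
4. Refrigerate overnight, adding more if further darkening appears.

Before committing your samples, run treated and untreated standards in triplicate, since an occasional compound recovers poorly. Add internal standard after cleanup and calculate:

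Recovery (%) = 100 × (analyte/internal standard response, treated) ÷ (analyte/internal standard response, untreated).

Include a treated blank so that phthalates and adipates introduced during cleanup do not end up among your unknowns. If the four pesticides come back well below 80%, check particle size, leftover acid and copper dose before changing methods. If you compare cleanups, look at the 10th percentile of recovery, because a good median can conceal several bad losses.

The evidence is limited to one laboratory and to clean isooctane at about 1 ng/µL. It does not cover heating, longer contact, other solvents or much lower levels. Spike your spare extract, subtract the native amount and confirm recovery in that matrix. Finally, check that the peak at m/z 64 and 256 has gone.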